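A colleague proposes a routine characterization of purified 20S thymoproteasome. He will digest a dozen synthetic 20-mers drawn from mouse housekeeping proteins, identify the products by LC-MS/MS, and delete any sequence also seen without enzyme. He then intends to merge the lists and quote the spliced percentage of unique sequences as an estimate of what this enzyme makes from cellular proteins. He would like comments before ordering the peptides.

The digests are suitable, but the merged percentage should be replaced. For constitutive 20S, spliced assignments make up about half of products with an original substrate end and roughly an eighth of those without. A pooled figure from 20-mers consequently overshoots the figure for proteins. This has not been established for the thymoproteasome, but allowing for it needs only an extra spreadsheet column.

The control also leaves a gap. Faulty synthetic chains can be digested into peptides that appear spliced, and an incubation lacking enzyme will not reveal those peptides. He should keep the subtraction, inspect each undigested 20-mer for deletions and other errors, and eliminate products carrying the same junctions. Any product central to his conclusions should be reproduced from an independent synthesis.

He should then impose a common minimum of eight residues and mark products as terminal when they contain substrate position 1 or 20, in either splice partner. Everything else is internal. I recommend ordering the peptides and amending the plan to report each class's spliced share for every substrate.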